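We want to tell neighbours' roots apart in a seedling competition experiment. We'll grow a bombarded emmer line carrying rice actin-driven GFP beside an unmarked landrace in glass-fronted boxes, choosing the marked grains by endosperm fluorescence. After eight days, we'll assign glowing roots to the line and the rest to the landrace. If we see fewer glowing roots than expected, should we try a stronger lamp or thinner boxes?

Your label is verified in one organ and then read in another, with everything unlabelled credited to the competitor. An inherited marker needn't be active throughout an organism, and wherever it is off, that scheme transfers material from one side to the other.

In bombarded emmer, bright endosperm overpredicts seedling fluorescence by something like one in ten, and in certain events completely, although the promoter is constitutive. Silencing is suspected but unconfirmed, and the rate for mature grains may differ. Every dark plant's roots would be added to the landrace, making it look the better competitor, and no lamp would correct that.

Before changing the equipment, find out how often the tissues agree in this event and a few independent ones, including any that segregate neatly at 3:1. For each, halve thirty or so bright grains and several dark ones, germinate the embryo halves on paper, and compare each seedling's bare roots with its own endosperm. Pick an event in which bright endosperms nearly always give bright roots, and transplant only seedlings whose roots you have seen glowing, pregerminating the landrace in the same way. If those roots are then hard to see behind the glass, work on the optics.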